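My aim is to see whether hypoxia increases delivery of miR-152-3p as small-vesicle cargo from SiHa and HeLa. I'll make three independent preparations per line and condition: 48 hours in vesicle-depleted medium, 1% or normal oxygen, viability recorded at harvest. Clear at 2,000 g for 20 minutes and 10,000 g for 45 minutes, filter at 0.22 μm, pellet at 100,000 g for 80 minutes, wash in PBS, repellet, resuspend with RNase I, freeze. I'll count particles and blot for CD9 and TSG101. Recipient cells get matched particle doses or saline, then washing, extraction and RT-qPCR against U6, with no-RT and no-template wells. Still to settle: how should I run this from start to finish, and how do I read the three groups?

RNA outside vesicles can co-pellet, but it would have to survive your wash, RNase I and recipient washing, so free RNA is unlikely to dominate. Protein-shielded RNA can be checked once by treating aliquots with proteinase K and then RNase, with and without detergent. Enclosed cargo should disappear only with detergent.

Vesicles could also induce the recipients' own miR-152-3p. An early harvest limits that contribution, and measuring pri-miR-152 helps reveal it.

I'd run your workflow as written, processing paired oxygen conditions together with comparable viability, identical RNase treatment and one thaw. Count particles after thawing, confirm CD9 and TSG101, and reserve an aliquot for miR-152-3p per particle, using an extraction spike-in. Dose normoxic recipients in equal volumes, wash at roughly four hours, and lyse directly in strong denaturant to stop residual RNase. Check that U6 is steady and control wells are negative, then calculate ΔΔCt against saline for each line. Saline gives the endogenous baseline, normoxic vesicles show the ordinary increment, and hypoxic versus normoxic is your test. A higher hypoxic signal with unchanged primary transcript supports greater delivery per particle. Equal increases indicate delivery without a hypoxia effect, and no increase means no detectable delivery. Report particles per donor cell separately, since matched dosing removes differences in secretion.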